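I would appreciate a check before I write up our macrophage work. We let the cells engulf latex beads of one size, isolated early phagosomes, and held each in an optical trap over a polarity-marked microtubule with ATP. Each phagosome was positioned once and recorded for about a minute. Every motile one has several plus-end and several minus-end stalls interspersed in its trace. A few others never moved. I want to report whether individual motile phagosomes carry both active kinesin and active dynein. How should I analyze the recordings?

Score the recordings you already have, and assign both activities to every phagosome with clear stalls in each direction.

A single placement causes trouble when a cargo pulls only one way. Just a small part of its surface can reach the microtubule, so an opposing motor may go unseen however many stalls you collect. Such a cargo has to be lifted, allowed to tumble with the trap off, and tested again. Your motile phagosomes all pulled both ways where you first put them. Neither activity is hidden, and another orientation could not change the assignment.

Proceed as follows.

1. Confirm the polarity mark for each microtubule, and convert displacements into plus-end and minus-end directions.
2. Define a stall by a minimum force and plateau duration that stand clear of your baseline noise, and apply that definition throughout.
3. Mark excursions that move away from the trap center and reach a plateau. Exclude the rapid return after detachment, since the trap produces that movement.
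4. Classify each phagosome as carrying both activities once it has qualifying stalls on both sides.
5. Report that count over the number of motile phagosomes, broken down by preparation. Each phagosome contributes once, regardless of how often it stalled.
6. List the immotile phagosomes separately. Their failure to move does not establish that they lack motors.

Direction demonstrates plus-end and minus-end motor activity, which on phagosomes is ordinarily attributed to kinesin and dynein. If you want further support for the dynein assignment, compare a ciliobrevin-treated sample with a vehicle control and look for a loss of minus-end stalls.

Limit the conclusion to motile early phagosomes under your conditions, and show a representative trace with both kinds of stall labeled.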